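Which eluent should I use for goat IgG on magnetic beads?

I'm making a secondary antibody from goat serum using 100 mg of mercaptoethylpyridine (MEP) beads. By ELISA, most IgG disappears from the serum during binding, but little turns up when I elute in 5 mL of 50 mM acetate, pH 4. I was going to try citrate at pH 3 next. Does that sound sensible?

Try more acetate at the same pH first. You have 20 mg of beads per mL, and in a slurry that thick, a dilute buffer designed for columns can leave most IgG behind. Going more acidic often gains little. Concentrated acetate holds the pH better, and the added salt may itself loosen binding.

Make up 0.08 M sodium acetate with 0.42 M acetic acid and adjust to pH 4. Disperse the beads thoroughly in 5 mL, mix for ten minutes, and collect the liquid. A reasonable hope is three quarters of the bound IgG, or about 90% with a second round. Don't cut the volume to concentrate it, since a third as much liquid may leave half on the beads.

This guidance rests on rabbit antibody, and not every lab sees the same behavior, so split a loaded batch across 0.05–1 M acetate. Compare eluted with bound IgG by ELISA, and run a gel for albumin. Purity drops as strength rises, so stop at the lowest concentration that gives you enough.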